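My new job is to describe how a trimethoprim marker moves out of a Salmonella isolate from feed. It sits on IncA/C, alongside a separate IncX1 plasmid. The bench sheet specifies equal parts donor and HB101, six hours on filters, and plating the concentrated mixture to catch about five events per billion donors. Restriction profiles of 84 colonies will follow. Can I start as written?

Five per billion is low enough that I may be selecting molecular accidents, and I have only one strain in which to collect them. Under those conditions the collector can shape the collection: a product that dominates in one recipient may scarcely appear in another. There's no known mechanism, and the record across labs is uneven, so I can neither assume nor dismiss it.

If HB101 gave me 84 slightly enlarged IncX1 plasmids, I'd write that the marker leaves by transposition and that IncA/C stays home. Yet another recipient might take IncA/C routinely. Comparing frequencies wouldn't settle it, because similar numbers can hide different plasmids.

So the sheet needs a direct test of the recipient's influence. I'll profile 28 colonies each from counterselectable HB101, DH5α and E. coli B, taking seven per mating from four donor cultures shared among them. Every colony gets PCR for the marker and both replicons, and donor digests go on each gel. The three sets stay separate in my report.

I'll also move each product type into one plasmid-free strain by transformation, then measure transfer into a standard recipient and its first recipient. If it now goes orders of magnitude faster, I'll have grounds to describe two steps, a rare rearrangement and then efficient conjugation.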